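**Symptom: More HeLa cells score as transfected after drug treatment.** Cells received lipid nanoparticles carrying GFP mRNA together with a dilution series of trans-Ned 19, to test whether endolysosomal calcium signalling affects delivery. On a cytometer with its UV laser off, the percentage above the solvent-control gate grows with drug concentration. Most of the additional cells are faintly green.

**Possible cause:** Trans-Ned 19 can add green-channel signal despite the inactive UV laser, lifting untransfected cells over the solvent gate. Consistent replicates do not exclude this.

**Remedy:** Prepare cells without GFP mRNA at every drug concentration, keeping exposure, washing and detector settings the same. Place a separate gate at each control's 99.5th percentile, then score transfected wells against the gate for their own concentration.

**Check:** This interference is not widely documented, so compare the GFP-free controls on your instrument. Keep a single gate only if they show no shift.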